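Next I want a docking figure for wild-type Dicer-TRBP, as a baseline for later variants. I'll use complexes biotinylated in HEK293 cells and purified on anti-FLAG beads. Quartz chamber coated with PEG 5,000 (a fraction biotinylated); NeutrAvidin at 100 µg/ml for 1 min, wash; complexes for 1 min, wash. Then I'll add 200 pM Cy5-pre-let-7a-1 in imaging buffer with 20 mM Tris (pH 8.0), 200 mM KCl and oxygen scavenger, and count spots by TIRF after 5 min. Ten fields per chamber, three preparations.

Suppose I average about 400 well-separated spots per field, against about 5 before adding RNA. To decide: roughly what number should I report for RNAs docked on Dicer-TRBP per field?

Your five spots before RNA measure fluorescent contamination, so the first question is how many new spots could be RNA stuck to the surface instead of the protein. To change the figure materially, that would take many tens to hundreds per field. At only 200 pM, RNA adsorbs very little to decent PEG, and NeutrAvidin lacks avidin's strong positive charge at pH 8, with 200 mM KCl further weakening electrostatic sticking. My rough expectation is a handful to a few tens of spots. A chamber with NeutrAvidin and RNA but no complexes would put a number on it. FLAG purification followed by biotin capture also makes unrelated RNA-binding proteins an unlikely major contributor.

Next, could docked RNA be cut and its label released before you count? Dicer needs magnesium for cleavage but not for binding, and your stated buffer contains none, so that loss should be negligible. The oxygen scavenger should keep bleaching small during brief imaging of fresh fields, and free RNA at this concentration diffuses too fast to give stationary spots.

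Finally, the count leaves out RNAs that bound briefly and left, along with any lacking an active Cy5. That makes it a snapshot of labelled RNA bound at five minutes, which is a suitable docking measure. Since the spots are well separated, overlap should cost you little. The number does scale with the amount of immobilized complex, so keep surface loading and the RNA batch matched when you compare variants.

I'd report about 395, or roughly 400, docked Cy5-pre-let-7a-1 molecules per field, stating the field area, 200 pM RNA and five-minute incubation. That is a reasonable wild-type baseline.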